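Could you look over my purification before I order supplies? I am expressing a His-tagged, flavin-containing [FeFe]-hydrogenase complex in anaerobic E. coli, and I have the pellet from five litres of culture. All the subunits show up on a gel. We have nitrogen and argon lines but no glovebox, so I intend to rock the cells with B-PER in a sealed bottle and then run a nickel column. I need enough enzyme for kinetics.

Sonicate the cells under argon in buffer containing DTT and FMN. Detergent extraction can leave such a complex purifiable but tens of times less active, while simple gassing can give enough protection during sonication.

Flush the pellet with argon and suspend it in 50 mL of nitrogen-saturated 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. Pulse at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall, staying below 10 °C. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C, then load promptly onto nickel resin equilibrated without FMN.

Measure hydrogen-dependent benzyl viologen reduction per milligram in both extract and eluate. Some hydrogenases reportedly decay faster without fresh dithionite, so try buffers with and without it if your resin allows.

The evidence is narrow and does not separate lysis from additives, so adopt both. If you still need B-PER, first compare the methods on a split pellet with matched additives.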